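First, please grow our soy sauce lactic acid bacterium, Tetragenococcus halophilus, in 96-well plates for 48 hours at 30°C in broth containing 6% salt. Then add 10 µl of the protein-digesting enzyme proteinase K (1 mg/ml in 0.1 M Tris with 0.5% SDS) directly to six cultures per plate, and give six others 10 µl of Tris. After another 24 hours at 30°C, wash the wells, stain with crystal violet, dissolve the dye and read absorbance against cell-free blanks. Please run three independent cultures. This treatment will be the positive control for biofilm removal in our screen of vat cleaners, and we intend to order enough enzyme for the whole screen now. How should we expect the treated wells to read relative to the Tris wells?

Proteinase K ordinarily lowers crystal violet staining by digesting proteins that hold a biofilm together. Assuming about 200 µl per well, the enzyme will be near 50 µg/ml. It tolerates salt and SDS, and 24 hours should compensate for slower digestion at 30°C, so inadequate activity is unlikely. Tris reaches only about 5 mM and is present in both groups, so it should not separate them.

SDS, however, enters only the treated wells. It is diluted to about 0.024%, or 0.8 mM, which might simply assist removal in ordinary medium. But 6% salt is about 1 M sodium chloride, which raises the temperature needed to keep SDS dissolved to around that of this incubation. Any potassium in the broth lowers its solubility further. Lactic acid production also makes proteins and peptides more positively charged, favouring insoluble complexes with dodecyl sulfate. Because the addition goes directly into spent culture, these could settle onto the biofilm for a day.

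Washing would remove much of that deposit, but anionic dodecyl sulfate binds cationic crystal violet. Each well receives 50 µg of SDS, about 170 nmol, whereas roughly 4 nmol of dye in 200 µl gives an absorbance of one. With one-to-one binding, retaining just 2% of the detergent could add nearly one absorbance unit, enough to hide real digestion. Plain cell-free blanks would not correct this, since they lack the detergent, acid and cell material, and three independent cultures would repeat the same bias.

There is therefore a serious risk that treated wells will read as high as the Tris wells or higher. That seems somewhat more likely than a clean decrease, with retention through washing the main uncertainty. Make up the proteinase K in Tris without SDS, and hold the bulk order until one plate comparing it with the original mixture and Tris alone shows that it clearly lowers staining.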